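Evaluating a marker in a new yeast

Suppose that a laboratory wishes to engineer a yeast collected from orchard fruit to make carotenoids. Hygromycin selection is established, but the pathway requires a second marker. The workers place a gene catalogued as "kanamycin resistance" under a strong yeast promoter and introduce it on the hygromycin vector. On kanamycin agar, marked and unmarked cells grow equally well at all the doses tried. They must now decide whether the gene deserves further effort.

A selection test measures a gene, a drug and a medium together, so one negative combination cannot settle the value of the gene. The name of a marker also need not identify its best selective agent. The common kanamycin phosphotransferases inactivate the related drug G418 as well, and G418 inhibits many yeasts that are indifferent to kanamycin.

The first task is therefore to list the drugs that the enzyme should counter and titrate each one separately. Marked and control cells are spread on opposite halves of each plate, over a range that reaches full inhibition of the control. Bacterial doses are a poor guide, as yeasts often require hundreds of micrograms of G418 per millilitre.

The selection window extends from the lowest concentration that suppresses the control to the highest that the marked strain tolerates. When both cease growing at one step, the preceding interval is divided more finely. The titration is then repeated in broth, where the outcome may differ.

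Whether this particular yeast has a window must be established by experiment. The final check is to select new transformants beside a no-DNA control and verify their plasmids. Conclusions are reported for each drug and medium individually.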